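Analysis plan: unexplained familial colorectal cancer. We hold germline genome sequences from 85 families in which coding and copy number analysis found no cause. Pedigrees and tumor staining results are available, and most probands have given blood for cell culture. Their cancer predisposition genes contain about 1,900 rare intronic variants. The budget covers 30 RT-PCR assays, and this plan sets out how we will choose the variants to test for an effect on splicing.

Lists like this arise because genome sequencing reads whole introns, where a few damaging changes sit among many harmless ones. Some damage the branchpoint, which is needed for the first step of splicing. These can score modestly or even zero in SpliceAI, so lowering the cutoff cannot recover them all. We will therefore select them by position, alongside general prediction.

1. We will filter on quality, frequency and inheritance, with no SpliceAI requirement.

2. We will annotate with BPHunter, or intersect variants with combined experimental and predicted branchpoint maps 3–100 nucleotides upstream of acceptors. Without a map, we will search for the consensus 15–40 nucleotides upstream, an unvalidated fallback.

3. We will keep substitutions and deletions affecting the branchpoint or the two bases upstream, in the transcript's orientation, checking each deletion's entire span. BPHunter scores must reach 3 out of 10.

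4. Whole-motif deletions and changes at the branchpoint or its −2 position will rank highest. We will favor an intron's sole branchpoint, then the two nearest the acceptor in introns with at most three. A full or relaxed consensus match, several supporting sources and little population variation raise priority. Pyrimidine swaps at −2 drop slightly. Conservation is only a bonus.

5. We will separately flag every new acceptor dinucleotide between the branchpoint and natural acceptor, however weak.

6. Both classes will receive reserved assays, in numbers set by segregation and phenotype fit. The merged list will never be re-sorted by SpliceAI.

7. We will confirm that the pipeline recovers published variants of both classes, then design assays for exon skipping and for partial or complete intron retention.

Many candidates will test negative, and missplicing alone will not establish pathogenicity. Recovering known variants probably overstates sensitivity, and the gain over permissive cutoffs is unmeasured. This route handles insertions poorly and omits distal or newly created branchpoints. General predictors remain our route to pseudoexons and other defects.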